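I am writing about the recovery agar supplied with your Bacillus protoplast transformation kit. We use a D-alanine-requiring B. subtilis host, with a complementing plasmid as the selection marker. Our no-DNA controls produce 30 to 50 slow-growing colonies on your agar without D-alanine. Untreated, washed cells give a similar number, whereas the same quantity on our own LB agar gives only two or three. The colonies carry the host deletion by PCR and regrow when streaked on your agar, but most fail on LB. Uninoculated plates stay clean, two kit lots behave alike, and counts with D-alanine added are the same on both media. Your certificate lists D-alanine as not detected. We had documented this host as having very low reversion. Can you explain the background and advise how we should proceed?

The likeliest explanation is that our agar supports partial suppressor mutants that cannot survive on LB. Recovery agar is osmotically protective, so cells making barely enough D-alanine can still form colonies. Suppressors retain the original deletion, and your low reversion figure can remain valid for LB while understating how often the host escapes.

Trace D-alanine below our detection limit is also possible, although it would more likely produce a haze than discrete colonies. Your controls argue against contamination, protoplasting effects or a single faulty lot.

I suggest the following:

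1. Plate equal, low numbers of washed parent cells and several background isolates on our agar, with supplemented controls. Efficient growth of only the isolates indicates heritable suppression.
2. Repeat on LB containing the recovery agar's osmotic stabiliser and magnesium, separately and together. Growth implicates those components. If only our agar works, send us the lot numbers so we can investigate nutrient carryover.
3. Meanwhile, start from a fresh single colony grown with D-alanine, pick the earliest transformants, restreak on unsupplemented LB and confirm the plasmid by PCR.
4. If background still swamps transformants, regenerate with D-alanine and then replica plate onto LB without it.

If the auxotrophy also serves as containment, measure escape on both agars, confirm colonies on the agar that yielded them and base your claim on the higher frequency. Test your intended conditions of use as well. Sequencing a few isolates would help, with the second alanine racemase gene, yncD, an obvious candidate.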